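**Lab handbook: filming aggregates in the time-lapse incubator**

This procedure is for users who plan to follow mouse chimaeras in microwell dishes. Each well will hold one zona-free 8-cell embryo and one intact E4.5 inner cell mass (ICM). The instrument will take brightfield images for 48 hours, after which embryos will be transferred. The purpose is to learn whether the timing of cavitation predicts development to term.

Most people would drop both partners into a well and let its sloping walls bring them together. That gives contact but leaves the ICM facing any direction. When its epiblast meets the host, its endoderm stays on the exterior and an abnormal blastocyst forms. Such embryos fail before term, which would confound any link with cavitation time.

1. **Confirm that you need an intact late ICM.** E3.5 ICMs can be loaded with normal hosts without orienting, so use them if stage is unimportant.
2. **Use donors with a live endoderm reporter.** Pdgfra-H2B-GFP shows you which face is which.
3. **Culture E3.5 donors for 24 hours, to about 110 cells, then isolate the ICMs whole.** This is the preparation whose behaviour is known. Freshly flushed E4.5 embryos may or may not match it.
4. **Under the fluorescence stereomicroscope, set the GFP-positive face against the blastomeres.** This step matters most, because it gives about nine normal blastocysts per ten aggregates. Avoid side-on contact, whose outcome is uncertain.
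5. **Recheck each pair and carry the dish gently.** An ICM that rolls loses its orientation, and brightfield images may not show you that.
6. **Pilot any changed setup with about ten pairs in each orientation.** At 48 hours, look for endoderm on the surface and holes in the CDX2-positive trophectoderm. If only endoderm-outward pairs fail, continue orienting. If both groups fail, check donor stage, host quality and rolling in the wells. If both do well, keep step 4 until you have confirmed development to term.
7. **Follow transfers beyond implantation.** About three in ten implant whichever way the ICM faced, so implantation sites cannot vouch for correct loading.

Start the recording only once every well has its endoderm against the host.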